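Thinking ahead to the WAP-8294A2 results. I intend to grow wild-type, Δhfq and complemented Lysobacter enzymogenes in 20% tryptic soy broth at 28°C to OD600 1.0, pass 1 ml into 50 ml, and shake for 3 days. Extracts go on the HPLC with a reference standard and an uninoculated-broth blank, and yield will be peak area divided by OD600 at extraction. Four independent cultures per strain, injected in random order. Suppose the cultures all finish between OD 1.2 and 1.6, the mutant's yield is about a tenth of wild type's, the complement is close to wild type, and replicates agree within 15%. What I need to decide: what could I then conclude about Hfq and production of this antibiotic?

The denominator is OD600, and loss of hfq can enlarge bacterial cells, so equal OD might not mean equal cell numbers. However, OD follows biomass more closely than cell count, and biomass is a sensible basis for yield. To erase this difference even on a per-cell basis, the mutant would need roughly ten times fewer cells per OD unit. Ordinary enlargement might give something like twofold, which would still leave a fivefold deficit.

Normalisation is also contributing little here. Final ODs differ by at most a third, so the mutant's raw peak areas must be roughly 7 to 13 times lower. That is far outside the 15% replicate spread, and random injection order guards against instrument drift.

I could conclude that Hfq is needed for normal WAP-8294A2 production in 20% tryptic soy broth at 3 days. Deletion cuts yield by about 90% despite similar final growth, and complementation attributes the loss to hfq itself. I would describe Hfq as promoting production, directly or indirectly, with a low residual level made without it.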